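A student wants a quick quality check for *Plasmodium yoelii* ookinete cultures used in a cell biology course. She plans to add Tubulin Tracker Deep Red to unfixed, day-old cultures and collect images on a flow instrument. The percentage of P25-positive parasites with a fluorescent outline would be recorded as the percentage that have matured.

**1. Why might a good culture fail her check?**

In the related *P. berghei*, zygotes stain at 4 hours, yet intact 24-hour ookinetes give almost no signal despite a full microtubule array. An entry barrier is the likely reason. If *P. yoelii* shares it, she would count mature cells as failures.

**2. What should she try first?**

She should divide a culture, expose one portion to lysophosphatidylcholine at 250 µg/mL for 2 minutes, and wash it. Both portions then receive the tracker at 1:2000 and a suitable P25 antibody for 45 minutes at room temperature. Outlines that appear only after treatment indicate restricted entry. If few appear, she should adjust dose and time, keeping the gentlest effective condition that preserves shape. This pilot is essential because results are inconsistent across labs even for *P. berghei*, and another species may differ.

**3. Would the stained percentage then measure maturation?**

It would not, because treatment reveals only some ookinetes. She should count mature forms using P25, circularity and aspect ratio, and list the tubulin-positive share separately.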